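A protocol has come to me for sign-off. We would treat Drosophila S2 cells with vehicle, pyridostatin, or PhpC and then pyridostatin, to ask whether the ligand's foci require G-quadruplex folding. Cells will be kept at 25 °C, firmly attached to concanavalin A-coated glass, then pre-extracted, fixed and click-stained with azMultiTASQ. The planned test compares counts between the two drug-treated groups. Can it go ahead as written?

Anyone who knows S2 cells will worry about washing them away, but the coated glass takes care of that.

I'm less comfortable that we never see what the antagonist does by itself. A response is a distance from a starting point, and a pretreatment can move that point. If it moves upward, a much smaller response can finish just as high.

For us, the unmeasured starting point is the count in PhpC-treated cells. In cancer cells prepared this way, PhpC alone can give around 1.5 times as many nuclear foci and 4.5 times as many cytoplasmic ones. The support is modest and there's no established mechanism, so I can't assume that fly cells follow suit. If they do, we'll underestimate suppression, and might report a species difference that doesn't exist.

I'll send it back with a fourth group, PhpC alone, which should show whether the baseline moves. Our criterion will be that pyridostatin produces less of a rise over PhpC than over vehicle. As starting conditions, I'll suggest 20 µM PhpC for an hour, then four more hours with or without 2 µM pyridostatin, adjusted to the lowest subtoxic dose that reliably adds foci. For nucleus and cytoplasm separately, each independent run should give both fold rises and both absolute rises, with PhpC over vehicle reported as a result in its own right.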